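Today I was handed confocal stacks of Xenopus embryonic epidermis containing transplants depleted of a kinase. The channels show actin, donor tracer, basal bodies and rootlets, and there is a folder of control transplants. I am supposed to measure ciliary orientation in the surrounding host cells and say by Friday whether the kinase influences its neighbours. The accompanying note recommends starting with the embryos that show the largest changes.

A rushed answer could blame the kinase for reorientation caused by a badly seated transplant. In Clytia, a protruding rosette ringed by elongated cells can become an aboral pole and turn distant cells without any knockdown. Picking dramatic embryos might select precisely that.

So I will begin with actin alone, checking that the stacks are deep and uncompressed. From three-dimensional views, I will flag raised grafts, rosettes and smooth rims of stretched cells, judged against untouched epidermis. Only flush, unflagged grafts will enter my kinase comparison. The rest get their own analysis and a frequency per treatment.

These cells are multiciliated, so I will take atan2(Δy, Δx) from rootlet tip to basal body, average circularly within cells, and compare each side of the graft across embryos.

I also need graft positions. Core polarity knockdowns in Clytia reverse aboral neighbours while sparing oral and lateral ones, but a nearby Wnt3 source hides this. That evidence is slight, and frogs may differ, so I will request blastomere-injected mosaics to see whether any effect survives in flat, unoperated skin.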